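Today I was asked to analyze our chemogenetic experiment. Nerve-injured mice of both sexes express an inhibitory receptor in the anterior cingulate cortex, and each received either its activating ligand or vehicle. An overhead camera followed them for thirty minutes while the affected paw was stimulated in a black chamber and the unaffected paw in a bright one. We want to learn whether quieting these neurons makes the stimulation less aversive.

Most people would compare overall bright-side time with the sexes combined. But those totals could look alike even if only male controls learned to escape, and I might mistake a failed assay for a weak or male-specific circuit effect.

So I'll score each vehicle mouse's bright-side percentage, final five minutes minus opening five, and inspect trajectories and confidence intervals within each sex. Controls must favor the dark yet increasingly leave it. Wherever they don't, silencing stays inconclusive and I won't pool. Female failure is thinly documented, so I won't presume it.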